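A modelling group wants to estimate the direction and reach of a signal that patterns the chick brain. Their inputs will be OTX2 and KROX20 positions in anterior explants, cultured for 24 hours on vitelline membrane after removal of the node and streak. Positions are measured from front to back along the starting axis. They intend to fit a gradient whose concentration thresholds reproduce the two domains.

A stained cell's final position equals its starting position plus its displacement. Hence, with posterior positive:

Final KROX20-minus-OTX2 separation = initial separation + KROX20 displacement − OTX2 displacement.

In an open, loosely confined explant, the neural halves collide and protrude backwards. OTX2 displacement can then make the separation negative, reversing the fitted gradient.

Preventing this requires removing both gap and room. Push the cut edges together, then burn a close, complete barrier in the membrane at about 250°C. Evidence is qualitative and ordinary growth continues, so track movement by time-lapse before fitting distances.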